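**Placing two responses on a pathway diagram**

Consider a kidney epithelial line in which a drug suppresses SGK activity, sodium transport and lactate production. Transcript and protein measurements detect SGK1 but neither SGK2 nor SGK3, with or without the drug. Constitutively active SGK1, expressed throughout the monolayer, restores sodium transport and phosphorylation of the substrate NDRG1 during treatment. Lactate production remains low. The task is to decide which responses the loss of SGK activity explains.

The usual approach takes the rescued response as a positive control and assigns the other to a separate pathway, which can fail when a drug suppresses several isoforms that do different jobs. Replacing one leaves the others inactive, and their outputs then look independent of the entire family. In that setting, each isoform must be knocked down separately, and the shared upstream regulator tested, before a branch is drawn.

This line, however, expresses only SGK1. There is no second isoform whose continued inhibition could keep lactate low. The construct replaces all the SGK activity that was lost, and the recovery of transport and NDRG1 phosphorylation shows that it functions in the drug's presence. Knocking down SGK2 or SGK3 would add nothing.

The usual reading therefore stands. Draw one route from the drug through inhibition of SGK1 to sodium transport. Draw a second from the drug to lactate production, leaving its mediator unnamed. In the legend, state that the drug lowers lactate production even when SGK activity is restored.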